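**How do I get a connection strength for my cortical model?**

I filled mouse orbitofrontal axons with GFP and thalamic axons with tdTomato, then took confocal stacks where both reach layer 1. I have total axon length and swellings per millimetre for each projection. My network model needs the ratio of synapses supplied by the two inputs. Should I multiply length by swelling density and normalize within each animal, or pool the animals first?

**Best answer:** A fill shows volume, so some swellings lack synapses and some synapses lack swellings. Both errors can differ between projections, distorting your ratio however you normalize. Roughly two-thirds to nearly all swellings may be synaptic. Labs disagree, and whether pathway or method is responsible is untested, so check yours.

For each projection, use correlated electron microscopy to measure p, the fraction of swellings with synapses, and s, the fraction of synapses detected optically. Multiply swelling density by p/s. Otherwise, report raw densities and run your model across stated ranges of both fractions, varied separately for each input.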